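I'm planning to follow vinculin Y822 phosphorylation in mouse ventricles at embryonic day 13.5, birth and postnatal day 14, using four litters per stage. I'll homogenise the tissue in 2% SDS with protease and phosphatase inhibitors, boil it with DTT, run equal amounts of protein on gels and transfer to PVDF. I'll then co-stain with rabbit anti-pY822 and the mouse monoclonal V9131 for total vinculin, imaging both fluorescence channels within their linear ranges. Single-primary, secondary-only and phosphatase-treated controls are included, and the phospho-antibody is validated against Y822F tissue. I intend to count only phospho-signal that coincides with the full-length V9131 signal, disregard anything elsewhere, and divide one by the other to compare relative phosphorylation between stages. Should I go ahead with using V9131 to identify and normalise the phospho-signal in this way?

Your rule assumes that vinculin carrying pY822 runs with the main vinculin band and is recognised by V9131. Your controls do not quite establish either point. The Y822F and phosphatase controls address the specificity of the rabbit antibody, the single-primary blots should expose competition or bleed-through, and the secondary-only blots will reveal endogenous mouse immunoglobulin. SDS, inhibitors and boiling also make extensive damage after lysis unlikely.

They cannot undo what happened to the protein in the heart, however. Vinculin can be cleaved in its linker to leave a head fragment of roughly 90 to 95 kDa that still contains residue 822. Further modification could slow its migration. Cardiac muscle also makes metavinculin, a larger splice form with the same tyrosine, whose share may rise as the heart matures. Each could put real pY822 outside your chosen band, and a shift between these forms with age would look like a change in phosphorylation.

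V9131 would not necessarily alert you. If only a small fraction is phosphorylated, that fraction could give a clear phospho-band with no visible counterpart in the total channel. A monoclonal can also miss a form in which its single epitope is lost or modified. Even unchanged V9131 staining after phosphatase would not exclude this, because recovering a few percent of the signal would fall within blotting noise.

But would a loss that small matter to your comparison? A few percent missing from the denominator would barely move the ratio. The worry would be real if you were staining fixed tissue, where folding or binding partners can hide an epitope, and where a pool missed by the monoclonal could sit elsewhere in the cell and be discarded for lack of overlap. Your samples are boiled in SDS and DTT, so the protein is unfolded, freed from its partners and sorted by size. Phosphorylated and unphosphorylated vinculin should therefore run essentially together and both be accessible to V9131.

Fragments and metavinculin are separate species, and leaving them out of both channels simply makes this a measurement of full-length vinculin, which is what you want. Your Y822F and phosphatase controls already establish the identity of the phospho-signal at that position.

So yes, go ahead as planned. Divide the pY822 signal at the full-length band by the V9131 signal in the same band, and compare that ratio across the three stages.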